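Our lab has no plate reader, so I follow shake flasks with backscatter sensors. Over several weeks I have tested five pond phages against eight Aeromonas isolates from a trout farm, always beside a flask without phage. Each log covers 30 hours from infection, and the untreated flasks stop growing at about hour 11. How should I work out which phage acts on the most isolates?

Give every flask the same scoring period, from infection to hour 24. Backscatter follows biomass much as optical density does, so the customary stop at the control's plateau has the same weakness. A phage that begins clearing a flask at hour 13 would earn nothing by hour 11, however many isolates it kills.

1. Subtract the medium's signal, and use a dilution series to check that backscatter is roughly proportional to cell density.
2. Compute R = infected area / matching untreated area over 0–24 hours.
3. For each phage, count the isolates with R under 0.8. This threshold is provisional, especially on your instrument, so compare it with the spread among untreated flasks.
4. Separately, note when the running area ratio first passes below 0.8. That describes speed.

If any infected trace is still sinking relative to its control at hour 24, use your extra six hours to try a longer period across all flasks. Twenty-four hours is a practical choice and has not been shown to be optimal. Finally, confirm hits by plating dilutions of purified phage.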